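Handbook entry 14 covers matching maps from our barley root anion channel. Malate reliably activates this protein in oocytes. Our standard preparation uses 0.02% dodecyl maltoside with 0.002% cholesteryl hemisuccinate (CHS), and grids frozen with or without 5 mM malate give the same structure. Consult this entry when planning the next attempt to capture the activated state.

Most people try nanodiscs first, but those may carry over a competitor, CHS.

1. Repurify without CHS from extraction onward. Its succinate can occupy malate's arginines, apparently trapping lipid plugs even with malate in excess.
2. Image with and without malate, keeping other conditions fixed, to isolate the ligand's effect.
3. Classify on pore and lipid density without symmetry, because averaging hides unplugged minorities.
4. Turn to bilayers and voltage if nothing changes. The evidence comes from one channel, so ours may differ.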